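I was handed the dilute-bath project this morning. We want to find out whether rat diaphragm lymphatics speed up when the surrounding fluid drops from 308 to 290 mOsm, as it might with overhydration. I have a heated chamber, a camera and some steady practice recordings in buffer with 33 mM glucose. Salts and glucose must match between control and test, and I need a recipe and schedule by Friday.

The usual move would be to swap half the glucose for any sugar alcohol, say sorbitol, then withdraw it. But that much sorbitol slows these vessels by about a fifth. Removing it would probably release a brake, inflating the acceleration in a way baseline normalization cannot fix.

I'll use mannitol instead, at 16.5 mM for control and 1 mM for test, both with 16.5 mM glucose and checked on the osmometer. Before that, I should compare my glucose levels with about 5 mM, since high glucose suppresses some lymphatics.

Mannitol only buys me about 20 dependable minutes. I'll confirm that at 308 mOsm by recording 5 minutes in glucose-only buffer and 20 in mannitol control, alongside tissue that never gets mannitol.

Settling must therefore happen in non-suppressive glucose-only buffer, or I'll spend my window before starting. Each specimen then gets 5 minutes of control and 15 of test. I'll count every minute against baseline and time-matched mannitol controls, keeping any early rise separate from the later dip.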